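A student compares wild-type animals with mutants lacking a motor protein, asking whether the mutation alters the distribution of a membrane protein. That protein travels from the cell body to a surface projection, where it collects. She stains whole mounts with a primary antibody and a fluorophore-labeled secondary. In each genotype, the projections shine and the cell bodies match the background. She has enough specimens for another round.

Restain with tyramide amplification before concluding that the genotypes are alike.

**1. Why is the first result insufficient?**

A compartment that is already blank in wild type cannot look emptier in a mutant. The traveling pool may lie below detection in both, while residual transport supplies enough protein to label the projections.

**2. How should she make that pool visible?**

After the primary, she should wash, postfix and reblock. She then applies biotinylated secondary (1:250, overnight, 4°C), premixed avidin and biotinylated peroxidase (each 1:100, azide-free, 25 minutes), and fluorescent tyramide (1:50, 20 minutes), washing between them and stopping in cold buffer. She adjusts dilution and timing until wild-type cell bodies rise clearly above background, short of a plateau, and develops all specimens that way.

**3. What makes the new comparison trustworthy?**

Cytoplasmic signal must fall in target-deficient animals and when the primary is omitted. Projections are scored separately with the original stain. Amplified brightness supports only relative statements because it is nonlinear. Support for the approach is limited, so she should compare both stains for each new protein.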